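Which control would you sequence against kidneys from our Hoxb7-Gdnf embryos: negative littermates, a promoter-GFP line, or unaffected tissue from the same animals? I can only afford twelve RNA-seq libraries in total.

Use negative littermates, which match background, age and tissue. I'd sequence six transgenics and six negatives, as sex-matched pairs from at least three litters, with both kidneys from one embryo per library. Prepare them together, aim for about 30 million reads each, and include litter in the model.

A promoter-GFP line is better only if you want to sort ureteric bud cells, in which case cross it in and still compare littermates. Other tissue from the same animals would mostly reveal organ differences.

Collect as early as the phenotype allows, around E12.5 to E13.5, because later differences increasingly reflect altered cell proportions. Before committing libraries, check Gdnf and its targets Etv4 and Wnt11 by qPCR.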